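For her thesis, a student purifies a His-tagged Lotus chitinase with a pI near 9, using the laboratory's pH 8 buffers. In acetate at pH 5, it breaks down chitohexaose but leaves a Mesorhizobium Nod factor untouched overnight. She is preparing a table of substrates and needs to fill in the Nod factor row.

What would writing "not a substrate" get wrong? It would treat chitohexaose cleavage as validation, although these conditions can conceal Nod factor activity alone.

What should she try first? She should extract at pH 7.5, immediately mix the eluate with an equal volume of glycerol, neutralise it, and assay fresh in pH 7 phosphate. Strong dilution deals with imidazole without dialysis.

Can she pick just one change? She should begin with all of them, because they are established only together, for a single enzyme, and nobody knows which is decisive.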